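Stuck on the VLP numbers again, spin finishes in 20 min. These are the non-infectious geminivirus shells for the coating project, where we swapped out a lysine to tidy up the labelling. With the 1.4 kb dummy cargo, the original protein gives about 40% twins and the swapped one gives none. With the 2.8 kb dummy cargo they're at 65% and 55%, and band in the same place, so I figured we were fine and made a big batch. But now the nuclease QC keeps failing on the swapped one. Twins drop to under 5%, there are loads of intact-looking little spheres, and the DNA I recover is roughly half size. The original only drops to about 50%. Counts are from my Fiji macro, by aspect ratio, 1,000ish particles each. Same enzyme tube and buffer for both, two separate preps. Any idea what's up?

My best bet is that the swap stops the waist forming, so your "twins" are mostly doubles, two separate shells probably tethered by one 2.8 kb DNA. Cut the tether and you get two spheres, each protecting about 1.4 kb. That also fits the short cargo, where the original makes twins and the swapped one can't. Doubles band like true twins, and aspect ratio counts both.

When the spin finishes, keep the paired fraction cold and nuclease-free, and save the singles too. Take small aliquots of both proteins and compare untreated, buffer only at digest temperature, and full digest. Stop with EDTA, make grids, then inactivate the enzyme before releasing the DNA for a gel.

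To check the diagnosis, score 50 or so pairs per protein blind on your existing undigested images. True twins have a straight dividing line across their full width, while doubles have two rounded outlines without it. Tally ambiguous ones separately. I'd expect almost no true twins with the swap, and some doubles with the original, which could explain its drop to 50%.

If I'm right, the 2.8 kb DNA will survive until enzyme is added, though handling alone may split some doubles, so treat samples identically. If buffer alone splits true twins, try digesting cooler in assembly buffer with magnesium. If untreated DNA is already half size, check the cargo stock and whether your pairs are really touching singles.

The lasting fix is probably to restore the lysine, or try arginine if you haven't, which keeps the charge without reacting with NHS esters. Check on a structure whether the residue lies near the waist or the DNA. Screen new variants with the 1.4 kb cargo, then by junction scoring and nuclease with the 2.8 kb before scaling up, since pair counts with the long cargo hide the defect. If arginine fails too, use the original with less label or an engineered cysteine.

Don't bin the big batch. It may do for nuclease-free coating trials where shape doesn't matter, and you could test mild crosslinking after labelling, but that won't turn doubles into true twins, and I wouldn't count it as passing QC.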